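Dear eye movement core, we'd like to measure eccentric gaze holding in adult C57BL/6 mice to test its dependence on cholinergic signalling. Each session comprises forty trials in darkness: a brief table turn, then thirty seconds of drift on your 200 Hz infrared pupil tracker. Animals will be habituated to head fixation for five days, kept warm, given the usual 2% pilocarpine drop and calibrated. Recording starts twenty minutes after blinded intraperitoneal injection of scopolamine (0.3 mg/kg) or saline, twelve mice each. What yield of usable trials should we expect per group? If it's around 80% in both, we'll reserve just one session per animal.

An 80% yield is plausible for your saline mice. Habituation should limit struggling, warmth helps keep them in good condition, and 200 Hz is ample for slow drift. But that expectation depends on the pilocarpine, which keeps the pupil small enough to track in darkness by activating muscarinic receptors on the iris sphincter. Scopolamine blocks those receptors, and an intraperitoneal dose reaches the eye as well as the brain.

Imagine that the scopolamine group appears to hold gaze poorly. A failing neural integrator would do that, but so could a pupil that dilates after calibration. Its apparent centre shifts as it widens, and the lids clip its edge, especially at the eccentric positions you need. Blinding would not remove that error, and pupil size might well reveal the treatment. Now imagine finding no difference. If the tracker rejects the most dilated or most eccentric trials, the survivors could come from the least affected animals and the easiest eye positions, hiding a real deficit.

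The drop delivers a high local concentration, so some constriction may survive 0.3 mg/kg, but I wouldn't count on it. The treated yield could be anywhere from near normal to almost nothing, and booking extra sessions would only repeat a systematic loss. More pilocarpine is also an unattractive remedy, since systemic absorption could disturb the very signalling you are testing.

So we can't promise 80% in both groups, and I would hold off reserving the full series. First run three or four spare mice through the exact drop, calibration and injection sequence, with saline and scopolamine on separate days, following pupil diameter and tracking at eccentric positions for a whole session. If the pupil stays comparably small, the calibration holds and about 80% of trials survive in both conditions, book one session per animal. If it dilates appreciably, move both groups to a method that does not depend on the pupil, such as magnetic eye tracking, and estimate the yield on that system.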